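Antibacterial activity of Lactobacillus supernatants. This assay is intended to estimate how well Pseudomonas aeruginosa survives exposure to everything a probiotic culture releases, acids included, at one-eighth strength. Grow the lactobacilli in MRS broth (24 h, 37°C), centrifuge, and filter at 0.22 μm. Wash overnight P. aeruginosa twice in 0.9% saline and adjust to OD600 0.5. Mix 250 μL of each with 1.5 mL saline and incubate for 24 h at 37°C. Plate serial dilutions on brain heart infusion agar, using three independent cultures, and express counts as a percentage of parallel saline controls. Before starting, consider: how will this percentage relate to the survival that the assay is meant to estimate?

The percentage should be a reasonable estimate of survival in one-eighth-strength supernatant, provided the lactobacilli have acidified their broth in the usual way.

The dilution is as intended, since 250 μL of supernatant ends up in a total of 2 mL. Test and control tubes receive the same washed inoculum, roughly several times ten million cells per mL. P. aeruginosa generally persists well in saline for a day, so the control is a fair stand-in for the starting population and also allows for modest losses from handling and starvation.

One difference between the tubes deserves thought. Spent MRS contains leftover peptides and other nutrients that saline lacks. If P. aeruginosa multiplied on these, the count would reflect growth as well as survival and could exceed 100%. For that to happen, however, the mixture would have to be at a pH that permits growth. A typical 24 h Lactobacillus culture reaches about pH 4 and contains roughly 100 to 200 mM lactic acid and lactate. Saline has essentially no buffering capacity, so an eightfold dilution leaves roughly 12 to 25 mM and barely raises the pH. A substantial fraction remains as undissociated acid, which enters cells, and the broth's own acetate acts alongside it. P. aeruginosa does not multiply under these conditions, so it cannot exploit the extra nutrients. Only a weakly acidifying culture, leaving the mixture at around pH 5 or above, would make growth a real concern.

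Acid killing is part of the effect being measured, so the supernatant should be left unneutralised. Serial dilution and plating on brain heart infusion agar relieve the acid stress, allowing survivors to form colonies.

Expect counts well below the control for strongly acidifying strains. Report the percentage for each of the three cultures, and record plates without colonies as below the detection limit.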